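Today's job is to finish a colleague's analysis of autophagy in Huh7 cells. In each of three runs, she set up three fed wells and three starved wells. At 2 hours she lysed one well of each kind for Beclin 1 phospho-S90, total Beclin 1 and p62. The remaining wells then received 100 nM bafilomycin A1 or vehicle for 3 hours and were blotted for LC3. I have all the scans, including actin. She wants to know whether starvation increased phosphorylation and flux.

The natural first move is to divide the starved phospho-S90 signal by the fed one, after normalizing both. Is there any reason to distrust that fed reference? There would be if those cells had been sitting in bafilomycin. At 100 nM for 3 hours, the drug can bring up phospho-S90 in fed cells, seemingly by way of reactive oxygen species, and shrink the apparent effect of starvation. But she lysed the phosphorylation wells before any drug went on the plate. The ordinary comparison holds, and I have no reason to request antioxidant controls or a repeat.

First, I'll make sure that the scans aren't saturated and that each fed and starved pair shares a membrane. Then I'll measure the bands, subtracting local background the same way throughout.

Second, I'll calculate P = phospho-S90/total Beclin 1 for each 2-hour lysate and take P(starved)/P(fed) within each run. I'll plot all three ratios with their geometric mean. If a fed band is too faint to measure, I'll describe the increase without attaching a shaky fold change to it.

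Third, I'll turn to the later wells and normalize LC3-II to actin. Flux in each medium is the bafilomycin value minus the vehicle value. I'll compare the starved difference with the fed difference run by run, since LC3-II abundance alone can't distinguish faster formation from slower clearance.

Fourth, I'll look at p62 over actin in the early lysates. A drop with starvation would support increased degradation, although 2 hours may be too soon to see much.

When I write this up, I'll label the timing clearly: phosphorylation was sampled at 2 hours, while flux covers hours 2 to 5. If the P ratios are consistently above one and the LC3-II difference is consistently larger in starved wells, I can tell her that starvation increased both.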